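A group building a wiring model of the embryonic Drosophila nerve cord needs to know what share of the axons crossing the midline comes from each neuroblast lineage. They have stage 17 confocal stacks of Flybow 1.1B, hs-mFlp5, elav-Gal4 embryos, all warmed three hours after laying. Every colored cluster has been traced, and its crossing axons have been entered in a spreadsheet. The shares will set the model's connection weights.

Most people would first divide each lineage's traced crossings by the grand total. Consider, though, how those entries arise:

Expected crossings = hemisegments screened × chance of labeling the lineage × its true crossings × fraction included in a clone.

Pooling works only if the second and fourth factors are alike across lineages. However, recombination appears to follow delamination, so an early shock makes the second factor very small for late neuroblasts, roughly a fifth of the lineages. It also often follows the first division, which lowers the fourth by excluding first-born neurons.

To recover the scarce lineages, shock a separate cohort once at stage 11, about 6–7 hours after laying at 25°C. Keep the stage 5–8 cohort for early lineages, since late shocks truncate them. Average crossings per clone within each lineage, which removes the labeling chance, and divide by the sum of those averages.

These shares remain provisional. The switch timing is inferred, so compare recovery between cohorts, check dye-labeled references for omitted axons, and mark unrecovered lineages as unknown.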